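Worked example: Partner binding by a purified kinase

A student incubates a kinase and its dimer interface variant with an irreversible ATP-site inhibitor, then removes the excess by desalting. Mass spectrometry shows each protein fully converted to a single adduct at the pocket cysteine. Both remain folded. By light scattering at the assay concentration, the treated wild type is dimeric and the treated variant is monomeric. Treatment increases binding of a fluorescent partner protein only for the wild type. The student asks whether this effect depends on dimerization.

A comparison of this kind becomes ambiguous when the variant carries less drug than the wild type. This can happen with reversible inhibitors below saturation, because a change at the interface may lower affinity at the pocket. Here, both preparations are completely and permanently modified at the intended site. Their occupancy is equal, and the result can be read directly.

The analysis follows the normal course. Titrate treated and untreated samples of each kinase into a fixed, low concentration of the fluorescent partner, staying within the range where their oligomeric states hold. Subtract the signal of the partner alone and plot all four curves on the same scale. Fit an apparent dissociation constant wherever a curve approaches a plateau, and give a lower limit where binding is too weak to fit. Then compare the effect of treatment between the two proteins.

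The variant contains the inhibitor, remains monomeric and shows no gain in partner binding. The student is justified in concluding that the data support a dimerization requirement in this purified system.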